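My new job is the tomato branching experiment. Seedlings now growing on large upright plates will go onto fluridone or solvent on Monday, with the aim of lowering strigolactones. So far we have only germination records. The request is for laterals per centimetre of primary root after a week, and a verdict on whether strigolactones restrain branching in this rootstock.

These plants will already have roots on Monday, and that changes my scoring. In Arabidopsis, fluridone raises lateral number on existing root and cuts it on whatever grows next. If tomato does likewise, one density figure will blend both effects with stunting. Falling back on totals could let the gain and loss cancel, and looking only at new root would show me just the loss.

So I will dot each tip position on the plate at transfer, scan daily, and keep separate counts and lengths above and below the dot. Each portion gets compared with the matching solvent portion, provisionally on days three and four. A higher count above the dot would mean that there really are more emerged roots.

Even then I cannot credit strigolactones, since a passing auxin surge seems the likelier cause. I will include a GR24 add-back, treat a strigolactone-deficient line if we have one, and collect roots apart from shoots for auxin within the first day.

I cannot assume that the Arabidopsis pattern, dose or schedule carries over. A small dose series, marked the same way, comes first.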